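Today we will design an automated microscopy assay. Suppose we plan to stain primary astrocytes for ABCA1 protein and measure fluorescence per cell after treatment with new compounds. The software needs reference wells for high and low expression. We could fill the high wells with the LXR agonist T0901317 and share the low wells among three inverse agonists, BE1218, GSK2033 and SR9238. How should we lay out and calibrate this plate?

Ligands with the same scaffold and the same published description can move a readout to opposite sides of vehicle. With an ABCA1 luciferase reporter in CCF-STTG1 astrocytoma cells and charcoal-stripped serum, GSK2033 and SR9238 lower the signal, but BE1218 partly activates it. Should that happen under our microscope, we would be teaching the software that an increase counts as low expression.

That pattern has not been established for native protein in primary astrocytes, so we start by qualifying each reference separately. Run a dilution series in the assay medium and convert fluorescence to 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Look at the sign first. Below zero is suppression, while a positive plateau short of 100 is partial activation. Recruitment of the coactivator SRC1 to purified LXRβ can corroborate an activator, though it cannot give you the size of the cellular effect.

Then check ABCA1 mRNA and viability at 24 hours, in triplicate, for vehicle, T0901317 and each chosen dose. With T0901317 inducing and the astrocytes healthy, reserve the low wells for compounds that bring both transcript and staining below vehicle.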